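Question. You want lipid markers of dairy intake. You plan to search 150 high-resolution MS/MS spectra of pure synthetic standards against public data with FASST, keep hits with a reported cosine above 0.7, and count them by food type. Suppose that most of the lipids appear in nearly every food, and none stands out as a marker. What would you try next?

Model answer. Misidentified references would be the usual worry, but these come from pure standards. The weaker link is that a score built for speed decides what gets counted. A comparison of simplified records probably overlooks details that would tell two things apart, so unlike things pass as alike. FASST compares simplified spectra, and a plant compound sharing a few strong fragments with a milk lipid could therefore be counted as that lipid. Enough such hits would make a good marker look ubiquitous, and we would discard it.

Before trying new lipids, I would treat every hit as a candidate and rescore it. I would retrieve its raw spectrum by universal spectrum identifier, setting aside any that cannot be fetched, pair peaks one-to-one within 0.02 Da, and recompute the cosine with all peaks in the denominator. Only hits still above 0.7, with at least three matched ions, would enter a fresh count by food type.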